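Green fluorescence outlines the cells in which the fly driver c587 is supposed to act. When it drives gene silencing in the ovary, however, protein also vanishes from neighbouring cells that show no green. Visible fluorescence probably needs more driver activity than silencing does, so the map comes out too small.

A biochemical counterpart occurs in enzymes that activate amino acids for peptide assembly. Their standard isotope assay depends on the reaction reversing. An enzyme can work forwards and still score zero, probably because it barely runs backwards. Both methods impose a condition that real activity need not fulfil.

**Worked case**

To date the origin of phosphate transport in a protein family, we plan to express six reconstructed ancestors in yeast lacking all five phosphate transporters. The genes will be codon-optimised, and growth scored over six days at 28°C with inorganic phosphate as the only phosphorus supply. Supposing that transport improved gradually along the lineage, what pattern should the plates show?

A graded property is here being viewed through an outcome with a minimum requirement. Everything below such a minimum looks alike, so the range of activity appears narrower than it is. The early ancestors correspond to the unlit cells and the silent enzyme. They may move phosphate, but a colony probably appears only when they can provide all that the cell uses. The plates could therefore show blanks followed by abrupt rescue, placing the origin of transport too late.

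Weak transporters can be revealed by letting 1 mM glycerol-3-phosphate support basal growth, a remedy particular to this assay. Use it in precultures, then wash and starve the cells for four hours. Spot every ancestor on 0, 0.1, 1 and 10 mM phosphate, with and without the supplement. At about three days, compare each supplemented spot with empty vector on the same plate. Treat a phosphate-dependent lead as provisional activity, and confirm it by radiolabelled uptake before assigning a date.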